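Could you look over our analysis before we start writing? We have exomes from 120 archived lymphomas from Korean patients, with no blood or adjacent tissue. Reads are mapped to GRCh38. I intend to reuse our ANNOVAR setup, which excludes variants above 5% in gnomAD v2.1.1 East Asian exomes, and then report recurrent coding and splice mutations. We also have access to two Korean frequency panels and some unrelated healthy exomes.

Your most valuable change is to replace that gnomAD release. Some widespread polymorphisms have no record in it, so they would pass your cutoff and be reported as recurrent lymphoma mutations.

First, annotate normalized calls with both the old and current exomes, never filling gaps with zero. Compute 100 × (new removed − old removed) / old removed, and split the gain by variant type and by previously missing versus previously below 5%. Allow for roughly a quarter more removals, but trust your own figure, because the evidence is narrow.

Next, also discard anything above 5% in current gnomAD genomes, ExAC, 1000 Genomes or your first Korean panel. One source is enough to exclude a variant. Expect a smaller gain here. Screen the shortlist against your second panel.

Finally, process the healthy exomes identically and compare classifications. Review discarded variants that are uncommon in them, since combined filters can cost real mutations. Label candidates possibly germline if most carriers have allele fractions of 40–60%, and state in the paper that somatic status remains unconfirmed without matched normals.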